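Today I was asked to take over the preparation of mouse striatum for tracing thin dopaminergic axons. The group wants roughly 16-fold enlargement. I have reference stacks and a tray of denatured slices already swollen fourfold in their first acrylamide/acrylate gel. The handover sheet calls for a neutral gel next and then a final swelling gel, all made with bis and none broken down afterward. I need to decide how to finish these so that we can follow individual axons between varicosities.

A set bis-acrylamide gel still holds unreacted vinyl groups, bound where rinsing cannot remove them. If I cast straight into these slices, the networks could bond and swell unevenly, distorting my axons. I will exhaust those groups before both remaining castings, using 0.2% APS plus 0.2% TEMED in water without monomer, gently agitated for 2.5 hours at 37 °C. Each time, I will wash out the initiator for 30 minutes warm and 30 at room temperature. I don't know how much this recipe will benefit, so one neighboring slice stays untreated for comparison.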